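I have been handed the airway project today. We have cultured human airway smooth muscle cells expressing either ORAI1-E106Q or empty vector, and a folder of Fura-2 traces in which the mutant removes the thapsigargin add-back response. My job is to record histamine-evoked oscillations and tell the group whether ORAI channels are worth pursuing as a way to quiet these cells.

Suppose the mutant cells keep spiking. I could wrongly dismiss the target, because those flat traces cannot exclude influx below Fura-2's detection limit, which may be enough to refill stores. E106Q can leave HEK293 cells oscillating, yet it largely stops HSG salivary cells. The evidence for persistence comes from short carbachol recordings in HEK293, with the influx inferred, so I cannot predict my cells from it. Above all, I need a zero-entry reference in the histamine experiment itself.

1. I will titrate histamine until most vector cells oscillate. Then I will record vector, mutant and zero-entry cells side by side in 2 mM Ca2+, keeping mutant expression similar across coverslips. Having no triple knockout, I will use vector cells in 5 µM Gd3+, checked against Ca2+-free buffer because this cell type is new to me.

2. I will apply 5 µM Gd3+ to mutant cells. If their remaining spikes stop, leftover entry was probably sustaining them.

3. I will finish recordings with thapsigargin, so that on Gd3+-free coverslips I can relate each cell's spiking to its maximal entry.

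4. I will score cells as oscillating (repeated spikes returning to baseline), plateau (at least 25% of the initial peak for five minutes) or nonresponding (one spike at most). I need fractions per coverslip and frequency among oscillators. Reducing entry can turn plateaus into oscillations, so the oscillating fraction alone could make inhibition look like stimulation.

5. Wherever cells run down, I will repeat with 1 mM Gd3+, which blocks extrusion as well as entry. If oscillations return, release and reuptake are intact.

If mutant cells run down like the zero reference, I can call the block effective for this assay. If they outlast it and Gd3+ stops them, I will report partial block and keep ORAI on the table. Any claim about downstream signaling needs its own measurement, since cells can spike without moving NFAT into the nucleus.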